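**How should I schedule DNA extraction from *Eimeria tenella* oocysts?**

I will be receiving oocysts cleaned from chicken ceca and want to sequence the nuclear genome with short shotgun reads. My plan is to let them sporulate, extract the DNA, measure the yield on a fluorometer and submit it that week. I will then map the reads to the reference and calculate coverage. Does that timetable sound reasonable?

**Best answer:** Submitting as soon as the yield looks good is the normal routine, but a fluorometer cannot tell whose DNA it is measuring. Fresh cecal preparations can supply abundant DNA and very few parasite reads. By extracting straight after sporulation, you can lose about 90% of the nuclear depth that similar sequencing would give at five weeks.

Keep the cleaned oocysts in 2% w/v potassium dichromate at 21 °C, with agitation, for about five weeks. If you have a deadline, about 16 days gets you roughly two-thirds of that depth. Then wash away the dichromate, bead-beat and extract. Order a generous number of reads, since the majority may still go unmapped.

Most of the improvement comes after sporulation is over. Chicken and bacterial DNA might be decaying, or older oocysts might break more readily, and it is unsettled whether harsher cleaning or better lysis could substitute for storage. The benefit is known for cecal oocysts of the Guelph strain, so pilot other material first. Unless a pilot shows mostly parasite reads, move your submission to week five.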